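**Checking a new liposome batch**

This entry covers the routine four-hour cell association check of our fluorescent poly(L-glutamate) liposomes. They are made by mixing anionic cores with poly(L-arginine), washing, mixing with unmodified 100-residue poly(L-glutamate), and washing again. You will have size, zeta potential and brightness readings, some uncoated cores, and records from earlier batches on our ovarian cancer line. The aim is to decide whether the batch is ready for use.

1. Read the preparation record, because attachment determines what to expect. Poly(L-glutamate) can cut association roughly tenfold when densely tethered by one end, probably by forming a brush. These chains have no anchor and are adsorbed onto a polycation, so that concern does not apply.
2. Use the usual dose. Layering tends to increase association, so there is no loss to offset with extra lipid.
3. Plate the batch beside uncoated cores at the same dose, and include untreated wells. Every coating needs this reference, since effects depend on polymer and cell type. Even grafting can help, as with hyaluronan in CD44-rich liver cancer cells.
4. Incubate for four hours, wash and read. Washing removes free particles, leaving bound and internalised ones.
5. Subtract untreated fluorescence, correct for brightness, and divide the coated value by the uncoated value. This keeps differences in dye content from appearing as differences in binding.
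6. Release the batch if this ratio and its physical readings fall within our usual ranges. A tenfold gain is only a rough guide from one cell line, so our own records are the better standard.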